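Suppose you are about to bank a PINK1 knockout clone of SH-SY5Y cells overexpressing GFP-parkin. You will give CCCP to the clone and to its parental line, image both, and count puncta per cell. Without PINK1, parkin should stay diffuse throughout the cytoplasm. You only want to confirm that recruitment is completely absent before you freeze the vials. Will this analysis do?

It will. Counts can let you down in this line when inhibition is partial. A compound such as kenpaullone can reduce punctum intensity and area without a clear fall in number. But look at what you are asking today. A complete block leaves no puncta, while the depolarized parental cells form them, and counting registers that difference perfectly well. So apply the same detection settings to both lines and count as planned. If the parental cells respond and the clone stays diffuse, with counts at background, freeze your vials.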